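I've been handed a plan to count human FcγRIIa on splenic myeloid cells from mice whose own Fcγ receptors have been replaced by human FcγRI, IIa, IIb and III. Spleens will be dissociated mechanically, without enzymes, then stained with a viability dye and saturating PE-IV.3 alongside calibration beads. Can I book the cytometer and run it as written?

Protease damage to the epitope is the usual fear with tissue, but we aren't digesting anything.

The plan does put a large antibody excess among members of one protein family. Selectivity that looks clean at a low dose can fade at saturation, as weaker partners fill up.

In human blood, IV.3 can bind FcγRIIb this way, although labs' findings are mixed. I suspect the same in these mice, which would make any IIb-rich subset look richer in IIa than it is.

I'll amend the plan first. Every measurement tube gets a validated Fc block, then about 15 minutes with 10 µg/mL unlabeled aglycosylated 2B6 (N297Q), on ice with azide. IV.3 follows without a wash. To test my suspicion, I'll compare each subset with and without 2B6. Human blood cells will go alongside, where the block should leave monocytes steady and B cells close to background. If it does, a fall in a mouse subset will estimate what IIb was adding.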